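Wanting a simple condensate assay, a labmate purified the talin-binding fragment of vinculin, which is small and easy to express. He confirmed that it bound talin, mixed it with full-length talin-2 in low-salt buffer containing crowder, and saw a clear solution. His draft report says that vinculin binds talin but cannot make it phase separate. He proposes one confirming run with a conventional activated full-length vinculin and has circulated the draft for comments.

The draft's conclusion does not follow, and the proposed run would probably reinforce the mistake. The D1 fragment is not expected to make droplets, most likely because occupying sites on talin does not tie its dimers together. The conventional N773A/E775A mutant fails for a different reason. It retains one of the two contacts between vinculin's head and tail, which keeps it too closed to condense autoinhibited talin-2.

The informative experiment uses full-length vinculin in which the head changes N773A/E775A are joined by the tail changes K944Q/R945Q/K1061Q. He should premix this with dimeric talin-2, dilute into his low-salt, crowded buffer, and image an equimolar titration after an hour at room temperature. A reasonable first range is 1 to 6 µM.

Spherical bodies that merge and regain fluorescence after bleaching would indicate liquid condensation. Introducing A50I into the same construct should eliminate them, showing that they depend on talin binding. His revised report should state the buffer, because the need to release both contacts may differ in other solutions or in cells.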